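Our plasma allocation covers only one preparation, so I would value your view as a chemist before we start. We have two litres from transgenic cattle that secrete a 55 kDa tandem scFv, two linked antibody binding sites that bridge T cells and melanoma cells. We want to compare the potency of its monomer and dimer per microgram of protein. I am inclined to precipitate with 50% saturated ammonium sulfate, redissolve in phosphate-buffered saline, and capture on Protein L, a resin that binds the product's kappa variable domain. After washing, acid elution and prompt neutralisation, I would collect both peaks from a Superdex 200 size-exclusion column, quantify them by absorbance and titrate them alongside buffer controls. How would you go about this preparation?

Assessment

I would start with what else comes down at 50% ammonium sulfate. Much of the albumin stays dissolved, but immunoglobulins precipitate efficiently, and two litres of bovine plasma contain roughly 20 to 40 grams of IgG. Your product is probably present in tens of milligrams. Bovine light chains are mostly lambda and Protein L is generally considered not to bind bovine IgG, but carryover of just 0.1%, through weak binding or association with the product, would put 20 to 40 milligrams into your eluate.

Size exclusion would not reliably rescue that. Your dimer is 110 kDa and IgG is about 150 kDa, a mass ratio of 1.36, which means only about 11% in radius for similar shapes. Those peaks would overlap on Superdex 200, while the 55 kDa monomer would be largely clear. Absorbance counts both proteins, so a dimer fraction that was half IgG would appear about half as potent as it really is. Buffer controls cannot reveal that error, and it falls on just one side of your comparison.

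Acid elution could cause some aggregation, but prompt neutralisation limits exposure and large aggregates elute ahead of the dimer. Interconversion after separation also seems a smaller concern, because scFv dimers usually form by domain swapping, which is slow in cold, neutral buffer. Neither justifies changing your route.

I would keep your sequence but add a Protein G flow-through step between the neutralised Protein L eluate and the Superdex column. Protein G binds bovine IgG well and should let your Fc-free product pass, and at that point it has only milligrams to remove. Keep its bound fraction until the product is accounted for. Then, before titrating, run both peaks on non-reducing SDS-PAGE to confirm that the 55 kDa product dominates and that no appreciable band remains near 150 kDa. I cannot be sure how much IgG would carry over, but I consider it too likely a source of bias to risk your only plasma.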